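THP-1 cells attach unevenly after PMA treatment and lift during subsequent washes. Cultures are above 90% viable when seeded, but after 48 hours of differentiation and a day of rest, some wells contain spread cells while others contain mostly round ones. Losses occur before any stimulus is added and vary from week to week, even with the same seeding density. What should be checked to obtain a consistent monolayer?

My first suspect is inconsistent PMA dosing, since it degrades in storage and tiny volumes mix poorly. Use fresh, single-use DMSO aliquots kept dark at -20°C, and mix it into the whole cell suspension before plating. Compare old and new stocks at 25, 50 and 100 ng/mL on one plate.

Next, check culture history, because overgrown cells can be viable yet differentiate poorly. Keep them between 0.2 and 0.8 million/mL, in one serum lot, for under two months.

Photograph wells before and after washing. Round cells beforehand suggest poor differentiation, while bare patches afterwards suggest shear or drying. Add warm medium down the wall and aspirate by hand.

If losses persist, try 72 hours of PMA and poly-D-lysine coating, then test for mycoplasma and thaw an early vial.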